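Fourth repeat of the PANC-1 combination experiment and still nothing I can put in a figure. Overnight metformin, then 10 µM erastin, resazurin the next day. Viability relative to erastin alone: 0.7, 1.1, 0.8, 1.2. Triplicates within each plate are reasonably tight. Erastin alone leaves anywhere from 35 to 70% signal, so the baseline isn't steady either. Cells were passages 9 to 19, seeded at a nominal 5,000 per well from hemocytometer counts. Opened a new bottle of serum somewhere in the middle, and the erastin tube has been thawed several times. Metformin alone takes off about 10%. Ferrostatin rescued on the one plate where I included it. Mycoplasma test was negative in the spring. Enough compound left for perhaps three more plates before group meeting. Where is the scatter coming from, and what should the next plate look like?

My best bet is that cell density at dosing is shifting erastin sensitivity. Tight triplicates point to differences between runs, and at a single, partly lethal dose, modest counting or growth differences move the result a lot. Your ratios average 0.95, so metformin may also simply have little effect here.

The serum change comes next, because its selenium, vitamin E and lipids affect ferroptosis, followed by the erastin stock, which can precipitate as repeatedly opened DMSO takes up water. Passage drift is less likely. Line up the four erastin-only values by date: a step at the new bottle implicates serum, especially if the lot changed, steadily weaker killing suggests stock or passage, and random jumps favor density.

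For the next plate, use one low-passage flask and one serum bottle. Make fresh erastin stock if you can, or warm the existing tube and check for crystals, then split it into single-use aliquots. Seed 2,500 and 5,000 cells per well from one suspension. At each density, run 0, 2.5, 5 and 10 µM erastin with and without your usual metformin, in triplicate with matched DMSO. Add duplicate wells of 10 µM erastin plus 1 µM ferrostatin for all four groups, and four cell-free blanks. That fills the inner 60 wells, leaving the edges for PBS. Photograph the wells at dosing and keep the timings fixed.

Normalize each curve to its own no-erastin wells, since metformin's 10% alone predicts a ratio of about 0.9 without any interaction. Metformin can also alter resazurin reduction, so check any apparent effect with a dead-cell stain.

If density shifts the curve, use the one giving the best graded response for the last two plates. If it doesn't, stay at 5,000 with the same serum and aliquots. Seed those on separate days and show all three experiments at group meeting. Overlapping curves with clean ferrostatin rescue would be a presentable negative result.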